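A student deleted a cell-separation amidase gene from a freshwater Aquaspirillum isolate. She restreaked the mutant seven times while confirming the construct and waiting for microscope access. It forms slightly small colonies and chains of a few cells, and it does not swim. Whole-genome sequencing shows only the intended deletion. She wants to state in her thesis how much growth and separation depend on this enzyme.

**1. Can she conclude that the enzyme contributes little?**

No. An amidase mutant can lose much of its growth and chaining defect within about five passages, with no suppressor detectable by sequencing. Her measurements describe a passaged strain whose initial defect may have been greater. The evidence for such adaptation is qualitative and from one species, so she should test her own.

**2. What should she measure?**

She should rebuild several independent mutants, keeping tiny or sticky colonies, and immediately freeze them and record their phenotypes on plates. She should then passage mutants and parent at least seven times to match her working culture, freezing intermediates. Comparing early and late stocks side by side with minimal regrowth will reveal changes in growth, texture and chain lengths, especially loss of the longest chains. If defects weaken, she reports both states with passage numbers and takes the earliest as her best estimate.

**3. Doesn't the continuing failure to swim show that the strain is stable?**

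No. Motility can remain absent while growth and separation improve, so each trait needs its own comparison.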